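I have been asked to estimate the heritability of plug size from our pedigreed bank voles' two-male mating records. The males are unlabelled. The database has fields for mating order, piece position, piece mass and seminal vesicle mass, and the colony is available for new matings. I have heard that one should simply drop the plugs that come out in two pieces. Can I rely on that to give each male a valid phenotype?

If I do nothing, some first males get credit for a rival's material. In a split mixed plug, the cervical piece carries both males' protein, and only the rear piece is purely the second male's. I would be attaching one animal's output to another's pedigree. The error in mass might be slight if the rival's protein merely soaks in, though I think fusion followed by a break elsewhere is likelier.

Dropping split plugs is a cheap first move, but I cannot count on it, since intact mixed plugs will slip through. I will fit the model twice, once assigning pieces by position and once omitting split plugs. I will report the number omitted and describe first-male retention as unverified. Agreement would not establish whose plugs remain.

Seminal vesicle mass offers a separate index, provided it tracks plug mass in our single matings, although it cannot repair a mixed record.

I will run both fits first. If they diverge, I will estimate heritability from new single matings, resting each male at least seven days.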